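"Nothing stands out in the sequencing, so this molecule has no RNA target." That can be quite wrong. When a crosslinking probe carries its capture tag from the outset, it can collect so many bystander RNAs that the target disappears among them. Probably the tag or linker is slightly sticky.

Here is another hasty verdict: "This protein can't replace its relative, so their functions differ." A fluorescent fusion can fail that test where the untagged protein succeeds, possibly because the tag restricts access to partners. Both verdicts credit the molecule with something that belongs to its modified version. Now try this one.

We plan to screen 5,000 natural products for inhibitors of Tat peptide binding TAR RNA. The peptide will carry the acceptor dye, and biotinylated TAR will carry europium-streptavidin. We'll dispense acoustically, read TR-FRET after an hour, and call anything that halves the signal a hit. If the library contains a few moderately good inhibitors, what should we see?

Notice that we never observe the bare partners. Whatever we hang on a molecule gives it new surfaces and may cover old ones, so its interactions can change.

Streptavidin and biotin are our capture tag, nonspecific transfer is our crowd of bystanders, and "inactive compound" is our hasty verdict. The analogies can't tell us the direction of the error, but for Tat-TAR it is known: streptavidin detection can keep wells bright even when the RNA lacks its binding bulge, perhaps because molecules cluster on streptavidin. Our inhibitors will probably miss the cutoff.

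Unlike the cell biologist, we can't drop the labels, because we need their light. We must pick labels whose signal depends on the binding site, however modest that signal is. Biotin on the peptide fails too. So take N-terminal FLAG peptide and a short, 31-nucleotide Cy5 hairpin, at about 50 nM each, and add 2.5 nM europium anti-FLAG. Check that deleting the bulge or replacing the arginines sends the signal toward background. Then calculate Z′ between uninhibited and competitor-treated wells, and screen when it exceeds 0.5.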